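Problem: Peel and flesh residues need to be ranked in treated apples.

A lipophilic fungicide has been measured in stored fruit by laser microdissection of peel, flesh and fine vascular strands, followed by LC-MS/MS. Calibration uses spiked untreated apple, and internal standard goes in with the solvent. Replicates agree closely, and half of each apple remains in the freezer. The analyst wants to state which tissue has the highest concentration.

The usual approach is to compare the calibrated readings directly, but this assumes that every tissue gives up the same share of its fungicide. Residue may degrade during dissection or resist extraction, and standards added afterward reveal neither. Unequal shortfalls can put tissues in the wrong order. The evidence comes from limited work on animal tissue, so check it in your fruit.

**Check:** Separate peel and flesh by hand from the stored halves, scraping adhering flesh off the peel. Homogenize and assay each. Within each apple, divide each tissue's microdissection result by its homogenate result. Take the geometric mean for each tissue, with a confidence interval. Also test stability in both matrices, and minimize time at room temperature.

**Remedy:** If the methods agree, change nothing. Otherwise, divide each microdissection value by its own tissue's factor, propagate the uncertainty, and mark it as scaled. For vascular strands, assume the flesh factor explicitly and try plausible alternatives.

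**Confirm:** Plot both methods before and after scaling. Remaining systematic disagreement suggests that a constant factor is inadequate.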